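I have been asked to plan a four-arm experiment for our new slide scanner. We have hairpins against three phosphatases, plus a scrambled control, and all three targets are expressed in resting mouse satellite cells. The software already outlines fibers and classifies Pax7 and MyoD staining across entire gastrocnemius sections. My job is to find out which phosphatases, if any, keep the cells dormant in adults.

The scanner needs a mark identifying cells that received a hairpin. RCAS with mCherry would provide one, though its bias toward dividing cells tempts me to injure the leg first. That would wake cells in all four arms and erase my resting baseline. Repeated intravenous dosing can reach enough cells in intact muscle, and scanning whole sections will help me find them.

I'll use Pax7-CreERT2;Rosa26-LSL-tva animals. On days three, four and five after tamoxifen, each gets its assigned concentrated RCASBP(A) stock by tail vein. I'll collect and immediately fix the muscles three weeks after the final dose.

For every mouse, I want the percentages of red single cells expressing Pax7 and MyoD, plus red fibers divided by red single cells. The scrambled arm should sit above 95% for Pax7 and below 5% for MyoD. A hit should raise MyoD and the fiber ratio, even if total Pax7 counts hold steady.

This delivery hasn't worked equally well for everyone. Before committing four cohorts, I'll scan a pilot and check by eye how many Pax7+ cells are red.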